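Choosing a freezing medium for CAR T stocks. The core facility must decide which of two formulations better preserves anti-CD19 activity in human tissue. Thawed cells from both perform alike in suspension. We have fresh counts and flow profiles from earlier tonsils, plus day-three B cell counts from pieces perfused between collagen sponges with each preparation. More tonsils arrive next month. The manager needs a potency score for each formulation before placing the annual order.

1. **Base the decision on new cultures embedded in 0.5% agarose.** With sponges, B cells also disappear through washout and poor survival, which can obscure differences in potency.
2. Encase four 3 mm cubes per chamber in 300 µL at 40 °C. Once set, perfuse in 10 mL of medium to support survival, reversing 3 mL strokes at 1 mL/min after five-second pauses.
3. One day later, supply one viable CFSE-labeled T cell per resident B cell. Include untransduced cells frozen in each formulation to control for nonspecific effects. Retain the gel, since some CAR T cells reach the tissue regardless of its small pores.
4. Two days after dosing, analyze two cubes by Annexin V/DAPI cytometry and section two to verify entry.
5. Within each donor, calculate potency as 1 − (live B cells with CAR / live B cells with untransduced cells), using equal tissue amounts. Do not rank by infiltration, which need not track killing.
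6. Repeat across donors before ordering, because this assay is only lightly validated and may not resolve small differences.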